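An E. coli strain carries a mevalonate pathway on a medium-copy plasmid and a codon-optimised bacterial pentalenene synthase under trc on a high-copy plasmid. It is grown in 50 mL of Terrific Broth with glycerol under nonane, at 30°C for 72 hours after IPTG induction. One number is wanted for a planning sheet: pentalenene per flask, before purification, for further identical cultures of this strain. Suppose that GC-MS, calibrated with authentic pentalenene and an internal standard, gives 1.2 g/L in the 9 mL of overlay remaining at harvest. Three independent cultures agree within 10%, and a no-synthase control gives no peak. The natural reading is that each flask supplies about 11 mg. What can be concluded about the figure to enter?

The arithmetic holds: 1.2 g/L in 9 mL is 10.8 mg. What needs weighing is whether that describes what the next flask will supply.

Nonane can evaporate appreciably over 72 hours at 30°C, concentrating the product. Multiplying the final concentration by the starting overlay volume would therefore overstate the yield. Here, however, the concentration and the volume both refer to the overlay remaining at harvest, so solvent loss is already accounted for. Nor has the overlay concentration been mistaken for a titre in the 50 mL of broth.

Some pentalenene may also escape with the vapour or stay in the cells and medium. That would matter if the figure were meant to represent total synthesis, or to compare strains whose losses might differ. But the sheet asks what identical cultures of the same strain will supply. They should suffer the same losses, and the measurement already excludes that material. Purification losses fall outside the requested number.

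The peak could in principle be misassigned or respond differently from the calibrant. Calibration with authentic pentalenene and an internal standard addresses retention, response and injection variation, while the blank no-synthase control excludes a background compound from the host, medium or solvent.

Finally, two plasmids and a burdensome pathway could make production erratic over three days. Any such instability was free to act in the three independent cultures, and they agreed within 10%, which is adequate for planning, although it does not justify a decimal place.

None of these concerns changes the natural reading, and no correction or further experiment is needed. Enter about 11 mg of pentalenene per flask, in the harvested overlay before purification.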